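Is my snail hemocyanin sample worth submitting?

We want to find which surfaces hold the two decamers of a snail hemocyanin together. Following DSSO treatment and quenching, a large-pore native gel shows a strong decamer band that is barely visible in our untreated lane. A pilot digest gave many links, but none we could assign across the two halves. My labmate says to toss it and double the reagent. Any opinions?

Neither observation is enough to condemn it. Your gel reports what survived electrophoresis, and a weakly joined pair can separate there after DSSO treatment despite remaining paired in buffer. Nobody knows how widespread that behavior is, so check yours by gel filtration (size-exclusion chromatography).

You need a very large-pore resin that can tell the whole particle from single decamers and from particles twice its mass. Pass treated and untreated samples over that column at comparable concentrations, using physiological buffer with the usual calcium and magnesium. Overlapping peaks mean you can pool and digest, even if the pool gives decamers on a gel again. A later peak suggests real dissociation, and an earlier one suggests larger assemblies. In either case, take just the well-resolved intact material, and toss the sample only if there isn't enough. If the control won't survive the column, measure assembly another way in solution at the reaction concentration.

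As for doubling the reagent, your many links show that the chemistry worked. A narrow or lysine-free contact can stay unbridged at any dose, so missing links don't mean those surfaces never touch.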